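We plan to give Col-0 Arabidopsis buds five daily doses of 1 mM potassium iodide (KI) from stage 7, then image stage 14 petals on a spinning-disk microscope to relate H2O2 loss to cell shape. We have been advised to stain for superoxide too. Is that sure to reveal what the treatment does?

No, because brightness reflects dye uptake and oxidation as well as oxidant abundance. Repeated KI raises these petals' dihydroethidium (DHE) superoxide signal, judging from unquantified, single-dye images. Labs differ: superoxide staining falls in ROS-overproducing mutant or pathogen-exposed roots.

Since two signals move, measuring one cannot justify blaming H2O2 loss alone. Since a dye artifact would mimic superoxide, a shift needs independent confirmation. Therefore, check the direction against mocks using DHE and, separately, CM-H2DCFDA for H2O2. Expect brighter DHE, confirm with nitroblue tetrazolium, and report both changes.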